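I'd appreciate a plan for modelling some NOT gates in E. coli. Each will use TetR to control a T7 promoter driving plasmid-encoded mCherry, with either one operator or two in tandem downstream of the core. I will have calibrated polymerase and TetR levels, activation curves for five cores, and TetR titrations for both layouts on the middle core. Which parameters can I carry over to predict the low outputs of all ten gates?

You can carry repression parameters between cores, provided they include a leak coefficient. Saturating TetR will leave some T7 transcription, more of it at higher drive. Plain competitive binding would make your strongest gates look tighter than they are.

For each core, calculate drive x as polymerase level divided by its activation constant. Keep α, β and m from your activation curves, and fit the TetR data to

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

where R is TetR level. Give the single and tandem layouts their own K_R, n and δ, since the floor depends on the operator arrangement.

Add polymerase-free measurements of all ten gates, and fold any host-driven activity into β. Look at your TetR calibration too: it must keep rising where mCherry flattens, or the plateau may reflect inducer saturation. If a titration reaches its polymerase-free value, that excuses δ only at that drive.

Then predict and measure both layouts on the core least like your middle one. If the floors agree on a log scale, calculate the remaining gates. If not, measure them individually.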